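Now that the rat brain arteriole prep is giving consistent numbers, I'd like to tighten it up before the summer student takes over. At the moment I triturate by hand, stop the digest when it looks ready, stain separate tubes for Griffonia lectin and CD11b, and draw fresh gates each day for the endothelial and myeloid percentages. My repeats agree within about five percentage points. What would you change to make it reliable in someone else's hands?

First check what your endothelial gate is counting. In rat brain arterioles digested with Liberase and trypsin, Griffonia lectin can label smooth muscle instead. This varies between labs, so co-stain one prep with CD31. If they mark separate populations, relabel your lectin percentages as presumptive smooth muscle and confirm by Acta2 and Myh11 qPCR on sorted cells.

Agreement within five points is a good start, so next turn your judgement calls into fixed steps.

- Fix the digest time at your typical value, along with tissue mass, enzyme lot, volume and temperature, since "looks ready" is hardest to teach.
- Specify trituration, including tip bore, stroke count and pace.
- Combine lectin, CD31, CD11b and a viability dye in one tube, in separate colours. Count endothelium as CD31-positive and CD11b-negative. Compare both methods once, as your percentage may fall.
- Save a gating template based on fluorescence-minus-one controls, and keep instrument settings consistent with daily beads.

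Then split the tissue from two or three preps and have the student work alongside you from the written protocol. Matching your yield, viability and percentages is their sign-off.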